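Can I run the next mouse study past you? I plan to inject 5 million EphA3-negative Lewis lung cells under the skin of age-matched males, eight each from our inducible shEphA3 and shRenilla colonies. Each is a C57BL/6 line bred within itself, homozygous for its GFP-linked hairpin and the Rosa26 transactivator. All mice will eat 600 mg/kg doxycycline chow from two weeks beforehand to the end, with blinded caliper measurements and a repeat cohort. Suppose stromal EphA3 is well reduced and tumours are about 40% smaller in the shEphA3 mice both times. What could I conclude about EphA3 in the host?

The path to the final number begins with doxycycline, which induces a hairpin and GFP in both colonies. Drug exposure, transactivator and reporter are therefore matched. The hairpin stays in host cells, and the injected cells lack EphA3, so direct knockdown in the cancer cells cannot explain the result. Calipers measure stroma as well as cancer cells, so some lost volume could be stromal, which would still be a host effect.

The hairpin also travels with its colony. Separate breeding allows genetic drift and microbiota differences, which a repeat cohort would reproduce. To explain the result, however, these would have to reduce tumour size by about 40% on their own. That would be a serious concern with mixed or different strains, but it is less likely between two C57BL/6 lines carrying the same induction system and challenged with a large inoculum of an aggressive syngeneic tumour.

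Once processed, the hairpin could also silence an unintended transcript, which shRenilla cannot control for. That transcript would need to have a substantial role in supporting tumours. This is possible, but less likely than an effect of the intended target, whose loss has been confirmed in the stroma.

The reasonable conclusion is that host EphA3 supports Lewis lung tumour growth in these males, with knockdown reducing size by about 40%. Because knockdown is body-wide and precedes implantation, the study does not identify the responsible cell type or separate establishment from later growth. Comparing both lines without doxycycline and testing a second hairpin would strengthen the attribution.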